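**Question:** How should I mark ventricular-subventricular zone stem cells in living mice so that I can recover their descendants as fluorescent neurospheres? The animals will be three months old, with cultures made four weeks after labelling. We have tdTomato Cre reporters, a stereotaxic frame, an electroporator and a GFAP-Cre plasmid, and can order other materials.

**Best answer:** You need one small subset of a mixed tissue to receive the label. Tools often cover less than their promoters suggest, leaving the remainder working as before. In flies, the repressor GAL80 can leave a transgene running in neurons it was expected to silence, probably because they make too little repressor.

With your plasmid, the untouched cells would be the sphere founders, so you would get healthy dishes of colourless spheres. Electroporating the adult ventricle labels mostly ependymal-layer cells, probably owing to the delivery route. They make only short-lived clusters of 5–10 cells, and doubling your wait won't yield labelled spheres.

Cross your reporters to GFAP-CreERT2 and give tamoxifen, bearing in mind that deeper astrocytes get labelled too. Start with about three mice, count only spheres above a preset size, and check that they survive passaging.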